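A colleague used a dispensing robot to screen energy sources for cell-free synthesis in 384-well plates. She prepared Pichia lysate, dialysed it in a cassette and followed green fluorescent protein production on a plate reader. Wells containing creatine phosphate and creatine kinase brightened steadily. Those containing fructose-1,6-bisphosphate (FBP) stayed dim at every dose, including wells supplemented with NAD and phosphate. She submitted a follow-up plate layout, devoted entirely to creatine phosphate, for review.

Make fresh lysate and keep part of it out of the dialysis cassette. Every well in this screen shared a preparation that favours the self-contained creatine system. FBP supplies ATP through native glycolysis, and some of the small molecules needed for that probably diffused away. The supplemented wells do not settle the matter, because NAD and phosphate do not seem to replace what is lost.

The next plate should cross dialysed and undialysed portions with both energy sources. Begin at 20 mM substrate and 35% lysate, keep the fluorescent reporter throughout, and give each condition a template-free blank. Leave NAD out of the basic mix, as it can depress synthesis in crude extract.

In Pichia lysate that has never been desalted, FBP can go from loser to roughly double the creatine phosphate yield, although support for that margin is limited. Have the robot vary FBP jointly with magnesium, potassium, buffer and nucleotides, and optimise the creatine system separately. If crude lysate with FBP at least ties across independent batches, adopt it.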